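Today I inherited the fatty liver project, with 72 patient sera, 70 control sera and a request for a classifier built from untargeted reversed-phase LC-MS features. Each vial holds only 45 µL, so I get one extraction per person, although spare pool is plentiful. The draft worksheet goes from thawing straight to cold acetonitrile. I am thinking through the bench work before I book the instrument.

The weak point is going straight to solvent, which may bury protein-bound metabolites in the pellet. I will first mix each 45 µL with 5 µL of 10% formic acid on ice, giving 1%, and then add 200 µL of cold acetonitrile. That should lift signals in both polarities and steady them mainly in positive mode. A smaller dose falls short, and acidifying afterwards recovers nothing. Since gains may vary between laboratories, I will compare intensities and CVs in five pool extractions per method before opening any patient vials.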